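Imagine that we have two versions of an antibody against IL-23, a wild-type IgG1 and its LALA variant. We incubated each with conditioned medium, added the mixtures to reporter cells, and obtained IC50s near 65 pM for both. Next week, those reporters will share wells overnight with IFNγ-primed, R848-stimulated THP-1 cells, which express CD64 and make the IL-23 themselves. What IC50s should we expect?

Expect roughly 65 pM for the wild type and 650 pM for LALA. You may have wanted to leave LALA at 65 and reward the wild type for binding CD64. But premixing gave both antibodies a head start. Now they must catch fresh cytokine beside the reporters for hours, which appears to cost about tenfold in potency. Anchoring on the producers wins that loss back, and LALA cannot anchor. The evidence is narrow and the explanation inferred, so test both versions together, using twelve threefold dilutions from 100 nM.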